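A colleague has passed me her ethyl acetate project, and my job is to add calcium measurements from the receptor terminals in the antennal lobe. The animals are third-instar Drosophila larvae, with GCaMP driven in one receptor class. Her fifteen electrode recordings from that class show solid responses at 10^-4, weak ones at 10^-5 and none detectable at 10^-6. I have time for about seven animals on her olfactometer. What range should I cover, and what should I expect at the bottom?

These are larvae, so each receptor class has just one neuron per side, and its glomerulus receives a single sensory axon. In an adult I'd hesitate to predict imaging from an electrode null, because dozens of converging axons can sum to a visible response. That gain scales with the square root of the axon count, and here the count is one. Seven larvae won't sample more neurons than she already has.

I'll therefore take her curve as my guide and expect no detectable signal at 10^-6, although a tiny response remains possible. My repeats will go into 10^-5, 10^-4 and 10^-3, interleaved with solvent. I'll outline the labeled terminal, calculate ΔF/F against the pre-odor baseline and average presentations within each larva. Then I'll check across animals that the signal exceeds solvent and climbs with dose. The weak response at 10^-5 may be hard to see through the optical noise.

I'll plot my results beside her spike data, since calcium at a terminal needn't track firing exactly.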